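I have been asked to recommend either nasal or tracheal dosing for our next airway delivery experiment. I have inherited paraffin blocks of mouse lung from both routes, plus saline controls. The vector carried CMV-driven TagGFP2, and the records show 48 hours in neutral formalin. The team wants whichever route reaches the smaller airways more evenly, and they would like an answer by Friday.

The CMV promoter catches my eye, because it should fill cells with TagGFP2. Even after processing has dimmed them, such cells may be visible as they are. My recommendation needs a map of expression, and I could have a first one in an hour. Starting with antibodies would take two days, and heat retrieval might wipe out the remaining fluorescence.

I'll cut 5 μm sections and keep their neighbors. I'll just melt the wax at about 60°C, clear twice in xylene, and pass through 95% ethanol, 75% ethanol and water, allowing three minutes per bath. Then I'll mount in aqueous DAPI antifade and use the widefield FITC channel, with one unsaturated exposure for all groups. I'll believe cell-shaped signal well above the saline lungs and distrust anything that also glows red.

Labs have mixed luck with this, even with strong expression, so I'll check a known positive block against an immunostained neighbor. Dark small airways also need staining before I call them unreached. Otherwise I could reject a route that simply produces dimmer cells.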